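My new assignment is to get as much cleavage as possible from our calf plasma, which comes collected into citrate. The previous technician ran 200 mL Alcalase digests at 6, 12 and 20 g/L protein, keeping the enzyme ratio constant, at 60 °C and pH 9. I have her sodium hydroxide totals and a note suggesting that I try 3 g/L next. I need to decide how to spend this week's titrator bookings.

More water is unlikely to settle this. Halving the loading also halves the enzyme, leaving it the same proportion of plasma salts and anticoagulant. Dilute digests can level off while still falling roughly a third short of what the desalted proteins allow.

The week should therefore start in the cold room. Most of the plasma goes into 14 kDa dialysis bags, with distilled water changes until the bath stops rising much above 1 µS/cm. Afterwards I need another protein determination, because the bags exchange water, and all enzyme amounts and dilutions will follow from it.

I will book runs at 6 and 20 g/L for both the bag contents and the plasma I held back. For V mL of base of normality N and m grams of protein, percent hydrolysis is 100VN/(m × 0.992 × 8.3).

A higher, flatter line after dialysis, backed by an amino group assay, would tell me to recommend desalting over further dilution. I cannot assume that outcome, as the effect is not established across suppliers, nor would it single out citrate.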